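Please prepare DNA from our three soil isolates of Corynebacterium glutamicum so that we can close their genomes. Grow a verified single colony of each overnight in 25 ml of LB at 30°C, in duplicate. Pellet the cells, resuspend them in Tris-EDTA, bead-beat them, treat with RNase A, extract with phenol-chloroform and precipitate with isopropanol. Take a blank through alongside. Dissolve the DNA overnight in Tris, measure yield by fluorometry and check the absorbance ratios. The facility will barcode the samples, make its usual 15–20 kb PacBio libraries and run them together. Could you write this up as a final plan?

To close these genomes I need reads that span the repeats, especially the ribosomal RNA operons of roughly 5–6 kb and any insertion sequences. A 15–20 kb library should manage that, but only if the DNA I hand over is comfortably longer than the inserts. Bead-beating hard enough to break Corynebacterium is likely to shear much of it to around 10 kb or less. I can't predict the exact size, but fluorometry and absorbance ratios would look excellent either way, so I could submit apparently perfect samples that fail size selection or assemble in pieces.

Simply omitting the beads would risk poor lysis, because the mycolic acid layer and wall resist detergent. A long lysozyme treatment should weaken them enough, and although soil isolates may vary, 25 ml cultures leave room for incomplete recovery.

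The rest worries me little. Verified colonies and the blank address contamination, and overnight growth in LB should give ample cells. Phenol-chloroform and isopropanol preserve long DNA when mixed gently, and the ratios should flag substantial carryover. Three genomes of about 3.3 Mb will have plenty of coverage in a shared run.

I'll grow each verified isolate in duplicate in 25 ml of LB overnight at 30°C, pellet the cells and resuspend them in Tris-EDTA, carrying the blank throughout. In place of bead-beating, I'll use 20 mg/ml lysozyme for two to three hours at 37°C, then 1% SDS and 0.2 mg/ml proteinase K at 55°C until the suspension clears. RNase A treatment, phenol-chloroform extraction and isopropanol precipitation will follow, with slow inversion and wide-bore tips. After dissolving the DNA overnight in Tris and measuring yield and ratios, I'll check its length by pulsed-field electrophoresis. Preparations lying mostly above 40 kb will go to the facility for barcoding and its usual libraries.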